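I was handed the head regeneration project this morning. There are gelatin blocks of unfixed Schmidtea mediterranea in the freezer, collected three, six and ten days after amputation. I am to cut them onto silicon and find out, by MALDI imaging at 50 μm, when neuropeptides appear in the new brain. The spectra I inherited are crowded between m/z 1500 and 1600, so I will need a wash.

Most people would wash and then blow the sections dry with nitrogen. But that can crack unfixed worm tissue, and if the soft new head breaks away, I could mistake lost tissue for absent peptide. Would a desiccator help? Probably not, since capillary stress depends on surface tension and pore size, and waiting longer changes neither. I need to avoid evaporation, so I will book the microscopy facility's critical point dryer.

I will give each section 10 s in ice-cold 150 mM ammonium acetate and 30 s in pure isopropanol, then submerge it in isopropanol in the chamber. It must stay wet during that move. Next come a slow fill with dry liquid CO₂, a purge of at least 4 min, and 4 min above 1200 psi and 31 °C. I will keep the chamber warm while easing down to 550 psi, then vent and apply matrix.

The benefit has not been quantified, and I could still lose tissue. I will photograph each head before washing and after drying, and check peptide positions against nuclear-stained neighbors.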